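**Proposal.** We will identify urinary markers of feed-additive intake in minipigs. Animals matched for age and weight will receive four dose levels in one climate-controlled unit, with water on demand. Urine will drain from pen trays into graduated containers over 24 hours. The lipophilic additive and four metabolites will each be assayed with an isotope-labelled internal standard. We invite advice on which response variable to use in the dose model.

**Review.** Matrix effects would be most reviewers' first concern, but the labelled standards should deal with those.

My concern is that the plan offers a ready means of normalising data that may scarcely need it. Normalising trades one source of variation for the error in another measurement, and the trade gets worse as experimental control gets better.

The graduated containers will invite you to report concentration times volume. Yet matched animals sampled around the clock probably differ only modestly in dilution, and trays retain varying amounts of urine. The product could follow dose less closely, causing you to reject a serviceable marker.

In uniformly housed rats, this conversion can harm the fit for most analytes in a mixed panel, with slight gains at best even among polar metabolites. Whether pigs behave alike needs checking, particularly as their drinking may vary more.

Please name concentration as the primary response and specify a test of the alternative. Examine volume against dose first. Then, for each analyte, regress log concentration on log volume after removing dose-group means from both. Adopt amount only where that slope is below −0.5 and resampling pigs within groups supports a real improvement in R².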